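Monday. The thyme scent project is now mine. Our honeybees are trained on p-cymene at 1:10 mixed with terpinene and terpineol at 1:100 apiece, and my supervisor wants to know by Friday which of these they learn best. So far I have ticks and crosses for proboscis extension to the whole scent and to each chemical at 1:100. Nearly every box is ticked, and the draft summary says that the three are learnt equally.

Would unequal learning look any different on this sheet? Perhaps not, since 1:100 may be plenty to set off even a feeble memory, and a tick cannot show anything more. I need a harder test. My weakest training level divided by ten is 1:1000, so the next batch gets every chemical at that dilution first, and I'll compare each response rate with the whole scent's. Separate bees must manage to learn and discriminate them that faint. The level isn't widely validated, so tomorrow I'll try it and go lower if everything still gets ticked.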